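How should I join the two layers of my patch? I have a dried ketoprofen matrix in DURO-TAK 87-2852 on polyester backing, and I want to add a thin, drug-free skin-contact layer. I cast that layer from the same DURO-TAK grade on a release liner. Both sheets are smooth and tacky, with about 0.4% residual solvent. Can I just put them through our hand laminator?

Yes, laminate them. Joining finished layers becomes a problem when one is a cured silicone soft skin adhesive and the other is acrylic. The crosslinked gel probably lets go of acrylic much as it lets go of skin, so it can stay on the wearer when the patch comes off. That pairing calls for spreading the silicone as a liquid and curing it on the dried matrix.

Your contact layer is the same acrylic as your drug layer. Two tacky films of that adhesive flow into close contact under pressure, and rolling them together is standard practice.

Lay the matrix face up, bring the exposed face of the second sheet down from one edge, and feed the pair through at steady pressure so that no air is trapped. Leave the outer liner on and let the bond build overnight before cutting. Then press a few patches onto a test surface and peel them off to confirm that they lift whole. Measure release on the finished construction, because ketoprofen will migrate into the initially blank layer.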